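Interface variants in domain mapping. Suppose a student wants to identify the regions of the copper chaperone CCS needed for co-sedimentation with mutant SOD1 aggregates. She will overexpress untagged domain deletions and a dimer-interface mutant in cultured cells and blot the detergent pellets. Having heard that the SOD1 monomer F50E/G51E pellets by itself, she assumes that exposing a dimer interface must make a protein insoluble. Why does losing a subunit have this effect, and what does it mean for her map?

Each CCS construct must first be fractionated alone, beside wild-type CCS and an aggregating standard such as SOD1 A4V. Compare pellet-to-supernatant ratios over three repeats, using the mapping experiment's cells, DNA dose, timing and detergent. Otherwise, a variant that has lost binding but pellets unaided could make an essential region seem dispensable.

Overexpressed, untagged F50E/G51E does rival A4V in insolubility by 48 hours. The student's explanation is less secure than that observation. Failure to dimerize is the leading candidate, but the substitutions themselves might sensitize the protein to extraction, and CCS could behave differently. Human F50E/G51E fusions look soluble, perhaps because insolubility needs no visible inclusion or because the tag alters the protein, so imaging is no substitute.

For variants with high baselines, test whether reduced expression helps. Any that remain high need measurements with and without mutant SOD1 at 24 and 48 hours, no fixed subtraction, and independent evidence of association.

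She should build her pellet-based map from constructs with baselines near wild type, scoring which rise with mutant SOD1 at matched total DNA.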